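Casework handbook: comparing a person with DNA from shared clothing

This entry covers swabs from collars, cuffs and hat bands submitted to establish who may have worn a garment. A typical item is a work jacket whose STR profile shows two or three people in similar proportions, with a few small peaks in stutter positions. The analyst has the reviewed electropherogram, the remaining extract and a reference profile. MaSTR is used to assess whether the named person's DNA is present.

1. Report the Overall LR, despite its "sub-sub-source" label, after verifying your version's definitions. For N unrelated unknowns, this likelihood ratio is (1/N) × Σᵢ Πₗ LR(i,l), where i is contributor position and l is locus. It allows any position but requires the same one throughout.
2. Do not substitute the Simple ("sub-source") LR. It ignores position and can be orders of magnitude higher for balanced mixtures. With one contributor too many, expect it to exceed 1 for non-contributors, whose Overall LRs generally remain below or near 1.
3. Run every plausible count and disclose changed conclusions, because undercounting can exclude real donors.
4. Test many simulated non-contributors per model. If the LR is calibrated, at most about one in 100 should reach 100.
5. Repeat runs, expecting roughly tenfold agreement, and reamplify weak extracts, because dropout can cause much larger shifts.
6. Keep local records of both LRs for donors and non-donors in known mixtures, analysed at the true count and one either side. The supporting evidence is limited and does not cover relatives.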